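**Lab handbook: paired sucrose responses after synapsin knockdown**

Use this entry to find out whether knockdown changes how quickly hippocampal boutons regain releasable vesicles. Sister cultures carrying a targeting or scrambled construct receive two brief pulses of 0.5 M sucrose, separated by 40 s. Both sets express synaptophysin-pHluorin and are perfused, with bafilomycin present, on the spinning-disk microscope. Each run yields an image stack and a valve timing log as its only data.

Use the standard ratio of the two responses. Paired sucrose pulses can mislead when release is measured as a large current through a patch pipette, since sucrose may raise access resistance and diminish the second current. Here the readout is fluorescence, so that artifact cannot occur and no electrical check is needed.

1. **Align the stack and inspect the focus.** Osmotic shrinkage can move boutons, and movement out of a region can look like a change in release.

2. **Select boutons by one rule and keep their regions fixed.** Choosing them for a strong second response would inflate recovery.

3. **Subtract background and baseline drift.** Bleaching lowers the signal, while spontaneous fusion and slow vesicle alkalinization raise it in bafilomycin. Estimate the drift from unstimulated periods.

4. **Measure each fluorescence step from its own baseline.** Bafilomycin prevents reacidification, so the second step sits on top of the first. Use the valve log to choose matching windows before each pulse and after washout, when cell volume has settled.

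5. **Check that the detector remains within range.** A clipped second step would understate recovery.

6. **Divide the second step by the first.** Sum the steps across boutons in each field before dividing, because ratios from single dim boutons are noisy.

7. **Compare knockdown and scrambled cultures within each preparation.** Keep temperature, flow and pulse duration equal, since these affect release and replenishment. Summarize by coverslip, because neighboring boutons are not independent replicates.

8. **Report the ratio with its interval and the first step size.** This separates altered recovery from an altered starting pool. The ratio estimates refilling at 40 s provided that the pulses empty the pool and little replenishment occurs during them.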